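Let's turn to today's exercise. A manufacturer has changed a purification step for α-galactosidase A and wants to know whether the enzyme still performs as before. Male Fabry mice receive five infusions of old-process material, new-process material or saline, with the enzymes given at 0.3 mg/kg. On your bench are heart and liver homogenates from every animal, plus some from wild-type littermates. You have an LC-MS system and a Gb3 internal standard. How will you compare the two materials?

Before adding peaks together, ask whether the sum contains anything that treatment cannot move. In Fabry mouse kidney it does. Gb3 carrying one or two extra hydroxyls stays behind after enzyme infusion, so totals make unequal preparations look similar. With kidney, you would measure all three classes, compare on the non-hydroxylated one, and report the others separately.

Now look at what is on your bench. You have heart and liver. In these mice, those organs lack the resistant species, and enough enzyme can remove nearly all their stored Gb3. So we go ahead with ordinary total Gb3.

First, decide how large a difference between the materials would matter, and write that margin down before seeing any results.

Second, measure protein in each homogenate, add the internal standard and extract the lipids. Randomize the run order so that instrument drift cannot pass for a process effect.

Third, acquire Gb3 in positive-ion mode, covering chains from about C16 to C26 with their unsaturated forms. Use pooled saline and treated extracts to settle one species list for each organ.

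Fourth, quantify each species against the standard, divide by protein, and add everything up. Each mouse now has one heart value and one liver value.

Fifth, working on each organ separately, take logs and subtract the old-process mean from the new-process mean. Back-transform that difference and its confidence limits. You now have a ratio of geometric means, and you can call the materials comparable if the whole interval sits inside your margin.

Sixth, report what remains as 100 times treated over saline, so that everyone can see how well each material worked.

Finally, look at your wild-type samples and your quantification limit. If both materials have driven Gb3 to baseline, this dose cannot reveal a difference, and you should test a lower one. Otherwise, the ratio of totals answers the manufacturer's question.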